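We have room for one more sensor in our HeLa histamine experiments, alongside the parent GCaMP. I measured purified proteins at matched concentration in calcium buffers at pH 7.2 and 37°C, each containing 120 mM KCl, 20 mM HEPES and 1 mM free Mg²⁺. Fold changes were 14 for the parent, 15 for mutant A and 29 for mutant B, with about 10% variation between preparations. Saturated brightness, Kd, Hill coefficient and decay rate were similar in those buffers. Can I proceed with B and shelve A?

Yes, take B forward. Purified-protein rankings can mislead when the buffers lack magnesium, because cytosolic Mg²⁺ can raise calcium-free fluorescence by very different amounts even among point mutants. Your solutions already contained 1 mM free Mg²⁺, which is about the cytosolic level. Whatever it does to each baseline is included in your numbers, and you can read them as they stand.

B has about twice the parent's range with no apparent cost in brightness or speed. A differs from the parent by less than your preparation-to-preparation variation, so shelving it is reasonable.

To set expectations, calculate activation at resting calcium c as θ = cⁿ/(Kdⁿ + cⁿ), where n is your Hill coefficient. With fold change R, maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Resting activation may narrow B's lead, and absolute responses in cells often fall short of cuvette values.

Then transfect B and the parent in parallel, record histamine responses with identical settings, and finish with ionomycin. Look for flattened peaks, since saturation would distort the amplitude comparison.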